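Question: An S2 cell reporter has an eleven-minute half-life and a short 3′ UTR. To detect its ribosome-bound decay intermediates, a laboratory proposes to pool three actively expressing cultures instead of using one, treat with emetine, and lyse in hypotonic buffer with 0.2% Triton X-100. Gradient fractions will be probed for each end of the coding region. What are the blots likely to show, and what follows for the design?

Model answer: Although ribosomes might be expected to run off while a larger harvest is handled, emetine holds them irreversibly.

The proposal enlarges the sample without changing its composition, which is set by uninterrupted synthesis. So long as a pathway is fed, a long-lasting first stage outweighs the brief stages after it, in a sample of any size. Intact mRNA is that first stage here, and partly digested mRNA is a brief one. The blots should thus show a darker full-length band, with fragments just as faint relative to it. They could be passed over as background smear, and cotranslational decay missed.

To change the proportions, the laboratory should withhold new transcripts for about one half-life and then apply emetine. This depletes full-length RNA while older molecules are still being degraded, and requires no nuclease knockdown. Cells should receive 5 µg/mL actinomycin D, then 100 µg/mL emetine eleven minutes later, and be harvested after ten minutes in both. A much longer gap is wasteful, since 44 minutes would remove about 94% of the intact message. The three cultures are better used to compare the eleven-minute gap, a shorter one and emetine alone, selecting the greatest fragment enrichment that retains sufficient signal.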